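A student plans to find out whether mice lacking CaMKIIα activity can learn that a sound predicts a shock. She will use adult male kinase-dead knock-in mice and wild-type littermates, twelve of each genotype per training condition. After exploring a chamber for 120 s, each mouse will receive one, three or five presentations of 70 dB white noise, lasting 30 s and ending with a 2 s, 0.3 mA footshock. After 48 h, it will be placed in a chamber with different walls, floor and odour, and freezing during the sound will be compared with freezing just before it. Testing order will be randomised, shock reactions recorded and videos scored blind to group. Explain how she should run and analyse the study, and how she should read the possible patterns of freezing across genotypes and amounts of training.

Her key measure is how much freezing rises when the sound starts, so it is worth asking whether the noise alone could cause that, especially in mutants. It would have to produce tens of percentage points of freezing to mimic learning, and 70 dB noise usually produces little. She can check by scoring the first 28 s of the first presentation, before any shock. Shock could also sensitise mice to sound, but that is unlikely to explain a large, cue-locked rise from a low baseline. An unpaired group would settle a marginal result.

The design is sound. She should keep intertrial intervals consistent, confirm comparable shock reactions, and score equal windows before and during the test sound. She can then model each mouse's increase against genotype, number of pairings and their interaction, showing both raw values too, since high baseline freezing compresses the increase.

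A clear increase in mutants means they can learn the association without the kinase's activity. A deficit after one pairing that narrows after three or five means less efficient learning, though a wild-type ceiling can exaggerate the catching up. Similar curves mean no detectable requirement. No increase even after five pairings, while wild types learn, indicates severely impaired cued memory at 48 h, without separating acquisition from retention or retrieval.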